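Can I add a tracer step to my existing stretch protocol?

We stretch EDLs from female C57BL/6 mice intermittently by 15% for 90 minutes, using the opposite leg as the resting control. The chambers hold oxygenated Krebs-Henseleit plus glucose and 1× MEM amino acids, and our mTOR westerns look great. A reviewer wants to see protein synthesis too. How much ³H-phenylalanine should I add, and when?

Use high-glucose DMEM (25 mM) for the whole incubation, starting with a 30-minute preincubation. If you simply add tracer to your present buffer, you may see no stretch effect on synthesis at all. Phosphorylation can respond there while incorporation doesn't, so great westerns are no reassurance.

Refresh the DMEM every 30 minutes. For the last 30 minutes of stretch, include 10 µCi/mL tracer and an extra 2.3 mM phenylalanine, making 2.7 mM altogether. Keep a little of that medium. Rinse each muscle three times with ice-cold PBS, homogenize in 10% TCA, wash the pellet five or more times, and dissolve it in 0.15 M NaOH (55 °C, one hour). Your hourly rate is (cpm/mg protein) ÷ (medium cpm/nmol phenylalanine × 0.5).

Rerun the westerns in DMEM so the reviewer gets matching conditions. Try a few pairs first to check that incorporation goes up, because this advice traces to one lab. And don't count on extra leucine rescuing the Krebs. DMEM has more amino acids as well as vitamins, and which component matters is unknown.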